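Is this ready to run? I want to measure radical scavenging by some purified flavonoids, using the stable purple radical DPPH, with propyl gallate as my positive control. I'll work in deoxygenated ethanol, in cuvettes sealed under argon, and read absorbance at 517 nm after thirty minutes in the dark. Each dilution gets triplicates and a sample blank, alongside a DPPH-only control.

You're treating propyl gallate as a plain scavenger, so the thing to ask is whether it could also make something that drives your readout. In starved U2OS cells it boosts an oxidant-dependent response, filopodia formation, probably by turning superoxide into the H₂O₂ that the cells respond to. Sorting that out takes catalase.

But making peroxide requires superoxide, or oxygen to be reduced, and your sealed, deoxygenated cuvettes supply neither. You're watching the scavenged radical itself disappear, and propyl gallate bleaches it reliably.

So yes, run it as written. Subtract the blanks, express the loss of absorbance relative to DPPH alone, and keep propyl gallate as your positive control.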